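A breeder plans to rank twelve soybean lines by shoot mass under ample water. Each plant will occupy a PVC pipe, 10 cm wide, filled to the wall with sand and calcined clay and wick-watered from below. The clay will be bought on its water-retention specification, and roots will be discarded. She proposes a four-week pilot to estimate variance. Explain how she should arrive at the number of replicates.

Model answer: The pilot uses apparatus specified only for holding the medium and delivering water. Meeting those requirements does not show that plants grow normally in it, and replication cannot remove a handicap that every unit shares.

In this system, soybean in bare PVC grows stunted and shallow-rooted. The cause is unknown, as is whether all lines suffer equally. Her pilot would therefore estimate the variance of impaired plants, and she might obtain a precise ranking that does not hold for healthy ones. Four weeks could also be too short to expose an unsuitable clay, since good wicking does not rule out leaf necrosis or death before maturity.

She should fit a polyethylene sleeve in every pipe, including border pots, although she wants no roots. Each sleeve stays open below so that the mix contacts the supporting mesh. She should run the pilot in these lined pipes with the exact clay product, keeping some plants to maturity and rejecting the clay if they become necrotic or die early. Replicate numbers should then come from the variance of healthy, sleeved plants at the intended harvest age.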